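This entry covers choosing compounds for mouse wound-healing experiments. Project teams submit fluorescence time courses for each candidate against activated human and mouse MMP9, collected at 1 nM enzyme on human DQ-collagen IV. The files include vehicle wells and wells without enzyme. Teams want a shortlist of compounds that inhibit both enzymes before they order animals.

1. Compare each enzyme's vehicle wells with the blank first. Expect cleavage by human MMP9 only, because active mouse MMP9 can leave this human substrate undetectably digested. Evidence is sparse, so check every submission.
2. Reject inhibition values wherever vehicle matches blank, because low fluorescence then says nothing about the compound.
3. Retest both species on DQ-gelatin or a quenched peptide, since both enzymes cleave these.
4. Shortlist from the retest, using percent inhibition = 100 × [1 − (inhibited − blank) / (vehicle − blank)]. A clearly positive denominator makes the ranking meaningful.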